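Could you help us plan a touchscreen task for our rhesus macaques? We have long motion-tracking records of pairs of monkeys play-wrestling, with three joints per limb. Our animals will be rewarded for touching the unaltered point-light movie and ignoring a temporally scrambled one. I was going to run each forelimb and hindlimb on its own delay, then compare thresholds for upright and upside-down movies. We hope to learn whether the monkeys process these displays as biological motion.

Change the delays before you start training, so that the joints within a limb run on different clocks. In humans, delaying entire limbs produces almost no inversion cost, whereas thresholds for internally disrupted limbs roughly double with inversion. Intact limbs probably leave the scrambled figure looking like a body, so that inversion impairs both choices similarly. Your design could therefore give a null result in monkeys that see biological motion perfectly well.

1. Leave out the head and pick three limbs at random for every figure, including unaltered ones. Three limbs with three joints each allow an exactly matched control.
2. Choose the segment to be scrambled independently of the target. Give both the same duration S, about 1.5 seconds. Avoid brief movies, since the whole-limb control can need more than twice the viewing time.
3. Set the strength to k = (W − S)/S, where W is the window containing all shifted segments. Sample three offsets uniformly from −kS/2 to +kS/2, leaving spare recording at both ends.
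4. Give one offset to each joint of a limb. Use the same three values in the other limbs, in a new random order each time. All limbs are now disrupted but have the same mean delay.
5. Draw each joint at its recorded position for time t plus its offset.
6. Display half the trajectories at any moment, reassigning dots asynchronously after about 120 milliseconds to discourage following a single dot.
7. Run separate upright and inverted staircases on k, inverting both movies together. Fit 75 percent correct thresholds and calculate inverted divided by upright for each animal.
8. Repeat with each whole limb taking one of the three offsets. Inverted thresholds should be similar under both schemes. If they differ, look for low-level cues or unmatched scrambling.

Ratios near two for the main task and one for the control are expectations from limited human evidence. Pilot both schemes to see whether they carry over to macaques.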